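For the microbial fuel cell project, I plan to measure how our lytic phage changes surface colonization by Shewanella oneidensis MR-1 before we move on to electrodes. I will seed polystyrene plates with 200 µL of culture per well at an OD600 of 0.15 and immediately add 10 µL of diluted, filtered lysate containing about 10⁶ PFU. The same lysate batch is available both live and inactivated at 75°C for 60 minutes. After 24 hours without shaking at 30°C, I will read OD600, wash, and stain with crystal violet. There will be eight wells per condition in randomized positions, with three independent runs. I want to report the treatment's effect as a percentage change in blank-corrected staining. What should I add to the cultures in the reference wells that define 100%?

Your 10 µL addition brings in phage, diluent and some material from the lysed host culture. The heated lysate looks like the natural match because it comes from the same batch, but using it as 100% assumes that heating removes infectivity and leaves something with no effect of its own on attachment. Nothing you describe establishes that for MR-1.

An hour at 75°C can rupture capsids, release DNA, aggregate proteins and inactivate enzymes, while leaving lipopolysaccharide and flavins largely intact. You add this just as the cells meet bare polystyrene, when adsorbed material can change adhesion, and extracellular DNA can contribute to Shewanella biofilms. The heated preparation could therefore shift staining in either direction, though results differ between labs on whether heated phage stock increases biofilm. If untreated wells read 1.0, heated lysate 1.3 and live lysate 0.8, for example, you would report a 38% reduction when the treatment had lowered colonization by 20%.

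Dilution may well make that effect small. Your addition is about 10⁸ PFU per mL and is diluted another 21-fold in the well, so little would carry over from a very concentrated stock, though more would from a weak one. I wouldn't predict a large artifact, but any shift in the reference would enter every percentage you report.

Adding nothing has its own small mismatch, since it changes the volume by about 5% and omits any magnesium or calcium in the phage buffer, which can affect attachment. Plain diluent matches both. Your randomized positions and independent runs already address plate effects and culture variation, and the OD600 reading will help you judge whether lower staining accompanies general killing.

I would add 10 µL of the same sterile diluent you use for the lysate, and define the mean blank-corrected staining of those wells as 100% within each run. I am confident that this is the right reference for the treatment's overall effect. Keep the heated lysate as a separate condition on that scale. If it stays near 100%, heat-stable carryover is unlikely to explain the live lysate's effect, and if it moves, you will see that directly.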